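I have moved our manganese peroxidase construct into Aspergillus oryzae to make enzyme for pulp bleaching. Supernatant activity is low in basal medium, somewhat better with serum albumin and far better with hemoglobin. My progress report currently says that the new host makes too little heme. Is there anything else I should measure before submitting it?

Yes, measure the response to better protein controls, because albumin alone can make a protein effect look like heme deficiency. In Aspergillus niger, including ΔprtT strains, heme-free soy or milk can deliver hemoglobin's whole benefit while hemin may be inactive.

Follow cultures containing autoclaved soy protein (5 g/L) or skim milk (7.5 g/L) for four days against basal medium and protein-matched, filtered hemoglobin. Comparable gains mean added heme is unnecessary. Published experience is inconsistent and your species differs, so test fresh hemin with and without protein. Keep your claim only if it raises activity.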